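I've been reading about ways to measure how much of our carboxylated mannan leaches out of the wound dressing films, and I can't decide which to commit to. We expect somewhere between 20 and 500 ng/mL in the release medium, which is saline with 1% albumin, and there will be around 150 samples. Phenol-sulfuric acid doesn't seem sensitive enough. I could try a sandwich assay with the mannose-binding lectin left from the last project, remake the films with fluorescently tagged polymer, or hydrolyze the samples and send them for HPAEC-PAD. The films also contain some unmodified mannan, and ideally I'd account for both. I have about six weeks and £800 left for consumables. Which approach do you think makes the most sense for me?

I'd remake the films with fluorescent polymer, using a different dye for each mannan. A lectin sandwich responds unequally to the two and can't separate them, while HPAEC-PAD on 150 samples would probably exceed your budget.

- Label lightly, around one dye per few hundred sugars, with well-separated dyes such as fluorescein and a far-red one. Remove free dye thoroughly, since it mimics leaching.
- In week one, check that you can detect 20 ng/mL of each in your albumin medium, using black plates. If not, shrink the release volume.
- Calibrate with each labeled polymer in that medium, and ultrafilter a few release samples to confirm the signal is still polymer-bound.

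If labeling changes the films, send a dozen pooled samples and medium blanks for HPAEC-PAD instead.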